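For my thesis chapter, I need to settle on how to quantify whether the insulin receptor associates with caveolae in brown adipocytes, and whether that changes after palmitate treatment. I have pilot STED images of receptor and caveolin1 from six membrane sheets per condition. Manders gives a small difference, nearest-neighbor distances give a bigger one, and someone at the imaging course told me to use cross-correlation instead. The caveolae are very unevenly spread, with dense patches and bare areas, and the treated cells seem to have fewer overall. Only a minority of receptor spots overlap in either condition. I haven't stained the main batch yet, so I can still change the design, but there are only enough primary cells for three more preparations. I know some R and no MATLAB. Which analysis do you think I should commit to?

I'd commit to a nearest-neighbor measure, and add clathrin as a third color in the main batch. Caveolae often adjoin clathrin-coated structures, which insulin receptors also enter, so receptor on a clathrin rim can look caveolar. With only minority overlap, neither randomization nor cross-correlation can exclude that.

Measure the fraction of receptor spots close to a caveolin spot, minus the fraction expected from local randomization. It suits a minority population and corrects for caveolar density. Raw distances and Manders both change when caveolae become scarcer, so your pilot differences could arise without any change in association.

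1. Detect spot centers in Fiji with the same rules for both conditions, blinded to treatment. Outline the clathrin structures and each intact sheet, excluding folds and tears, and import the coordinates and outlines into spatstat in R.
2. Use nncross to find the fraction of receptors within about 80 nm of a caveolin center. Settle that radius on the pilot data, and report 50 and 100 nm as sensitivity checks.
3. Shift the receptor pattern randomly by about 200 to 500 nm, 200 times, scoring observed and shifted patterns in the same interior region. Small shifts preserve the patches, whereas scattering points over the whole sheet would exaggerate association.
4. Report observed minus expected for each sheet, alongside both spot densities. Even this excess can fall when there are fewer caveolae to occupy, so also report excess receptors per caveolin spot.
5. Score each caveola for receptor, and compare with chance separately for those near and far from clathrin. Start 100 to 150 nm from the clathrin edge and vary the cutoff, as this split is unvalidated. Treat association found only beside clathrin as unproven.
6. Split each of the three preparations between palmitate and matched BSA vehicle, and image 10 to 15 sheets per condition across two coverslips. Compare preparation means as pairs. Your n is three, so show all three differences and a confidence interval, and expect to resolve only a sizable effect.

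Cross-correlation is a useful supporting plot because it shows the distance scale of association, but it needs the same local correction. Make it the main analysis, using image intensities, only if caveolae in the dense patches cannot be separated into spots.

Before using any more cells, run the pipeline on the pilot and fix the settings. Include a cavin1 and caveolin1 positive control in the main batch, and use a cell line to test the three-color stain and validate the receptor antibody by knockdown.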